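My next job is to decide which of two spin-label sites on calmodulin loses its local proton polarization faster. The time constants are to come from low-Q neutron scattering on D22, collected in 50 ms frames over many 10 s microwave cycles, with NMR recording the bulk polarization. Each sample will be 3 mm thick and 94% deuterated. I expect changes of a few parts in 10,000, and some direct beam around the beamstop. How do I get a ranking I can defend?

Above all, I need to subtract the time-dependent part of an identically cycled blank before fitting any rates. This crossed-wire detector makes leaked beam oscillate by close to a part in a thousand, in step with the framing. Neither summing cycles nor removing their mean eliminates it. It probably spreads along the wires into low Q, where I could mistake it for kinetics.

First, I'll reduce the leakage as far as possible. I won't normalize by a spot without comparing its modulation with ΔT/T ≈ 0.1ΔP, using the bulk change ΔP from NMR. A spot can swing tens of times further, and dividing by it would contaminate every curve.

Second, I'll count the blank to comparable statistics, keeping the microwave cycle, trigger, frames, geometry and beamstop unchanged. Dilute protein would cost me some signal, so I'll choose matched solvent and verify that it reproduces the spot modulation.

Third, I'll bring all runs to one scale and take Z(Q,k) = I(Q,k) − ⟨I(Q)⟩, the departure of frame k from the cycle mean. With M = 200, I then need C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M).

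Fourth, I'll locate the artefact by mapping atan2(S,C) over the bright pixels, looking for regular phase steps between rows. I'll also compare radial averages from strips through the spots and clear of them.

Fifth, I'll subtract the blank's C and S from each sample's at every Q, assuming the detector stays stable, and fit the kinetics to the remainder.

This route is workable, but isn't established as better than fitting the signal alongside a background varying in Q and time, with ΔP constrained by NMR. The two can give similar amplitudes but somewhat different time constants, possibly because of smoothing or the assumed ΔP. I'll hold both fixed in that cross-check, and rank the sites from blank-corrected data processed identically.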